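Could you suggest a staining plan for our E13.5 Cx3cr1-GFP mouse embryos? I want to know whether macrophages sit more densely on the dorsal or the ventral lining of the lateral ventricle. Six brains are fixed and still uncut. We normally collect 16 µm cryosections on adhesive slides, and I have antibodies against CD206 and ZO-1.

Keep these brains away from the cryostat. No tissue surrounds the macrophages on that lining, so even on slides they detach and collect on the glass. Your regional difference could then reflect uneven loss. They need a gel over them before staining.

1. Embed each brain in agarose, ventricles unopened, and cut vibratome slices about 500 µm thick.
2. With minimal rinsing or transfer, gently drop fresh agarose onto each slice. This matters most, because the first embedding never reached the lumen.
3. Add a coverslip, let the gel set, and lift the coverslip off.
4. Stain for CD206 and ZO-1 through the gel.
5. Take confocal stacks away from the cut faces, at evenly labeled depths. For each region, divide attached cells by ZO-1 surface area, and list unattached cells separately.

Pilot 2–3% low-melting agarose near 37°C and antibody incubations of one to three days. Density should stay close to that in life, but validation is limited, so image GFP in both regions before and after staining.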